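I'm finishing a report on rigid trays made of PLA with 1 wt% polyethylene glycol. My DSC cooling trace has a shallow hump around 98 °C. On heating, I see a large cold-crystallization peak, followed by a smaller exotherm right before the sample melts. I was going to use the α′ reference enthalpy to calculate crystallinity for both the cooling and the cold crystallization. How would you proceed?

Go ahead with α′ for both. That choice becomes misleading at roughly 10–17% glycol, where cooling can produce α below 100 °C and α′ appears later during reheating. Your trays contain only 1% and crystallize like neat PLA.

Integrate each scan from the melt against the liquid heat-capacity baseline and normalize to PLA mass. Divide by 20.9 + 0.74T − 0.0011T² J/g (T in °C), taking the maximum for cooling. Above the final exotherm, where α′ has become α, replace 20.9 with 45.7. State your assignment in the report.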